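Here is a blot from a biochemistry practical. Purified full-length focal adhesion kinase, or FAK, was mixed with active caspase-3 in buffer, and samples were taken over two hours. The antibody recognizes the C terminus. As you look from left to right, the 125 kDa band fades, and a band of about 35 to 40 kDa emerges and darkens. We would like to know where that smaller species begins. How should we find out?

Most of you would call it a cleavage product and sequence its new end, and here you would be right.

When would that be premature? In living cells, DNA damage can switch on an internal promoter in the FAK gene. The resulting protein, FRNK, is about this size and binds C-terminal antibodies. If FAK is being lost at the same time, you get a convincing imitation of cleavage. With cells, you would first ask whether the small band appears when the parent is missing.

But our tube holds two purified proteins in buffer. There is no gene to transcribe and no ribosome to translate anything. The new band has to come from the FAK we put in.

So carry on. Include the routine controls without enzyme and with a caspase inhibitor. Identify the fragment's N terminus by Edman sequencing or mass spectrometry, and look for an aspartate immediately before it in FAK. Change that residue to alanine and repeat the digest. If that fragment no longer forms, you have your site.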